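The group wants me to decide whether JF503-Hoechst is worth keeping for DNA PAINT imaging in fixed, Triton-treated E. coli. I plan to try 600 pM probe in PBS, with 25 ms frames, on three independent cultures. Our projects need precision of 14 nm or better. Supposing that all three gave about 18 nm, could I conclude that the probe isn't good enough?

I'd be passing judgement on a label after trying it in just one solution. That feels fair when the label needs no additives to work, but brightness belongs to a dye and its medium together, probably because the medium shapes the dye's local environment. Repeats under one condition can agree perfectly and still miss its best performance.

My three cultures would therefore describe JF503-Hoechst in PBS, which understates what it can do. We would throw out a probe capable of meeting our requirement.

The trial must include 100 mM Tris, 100 mM MEA (cysteamine) and 10 mM NaCl, made that day and brought to pH 8.0 with the MEA present. Here the probe gives more photons per frame and about 12 nm precision. It looks like a switching buffer, which PAINT doesn't need, but binding times remain similar, so there's no blinking penalty to put me off. I'll record each field in both solutions without touching the settings, wash three times between them, and calculate nearest-neighbour precision before any merging. Any improvement I'll credit to the whole recipe, since pH, salt and buffer species change along with the thiol.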